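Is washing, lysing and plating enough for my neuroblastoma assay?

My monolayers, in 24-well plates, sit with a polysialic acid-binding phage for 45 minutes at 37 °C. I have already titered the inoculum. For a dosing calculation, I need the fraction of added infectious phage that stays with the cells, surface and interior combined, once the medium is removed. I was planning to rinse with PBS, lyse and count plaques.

Best answer: A hasty reading of such a count would call it uptake, although much of it may come from the cell surface. That error arises when someone wants internal phage alone. They need to displace bound particles with soluble polysialic acid and subtract the titer of unlysed cells.

You want surface and interior combined, however, so bound phage belongs in your answer. Stripping or subtracting would discard part of what you are measuring. Your plan is right, and you can run it as usual.

1. Include cell-free wells with the same coating and inoculum, to show how much phage the plastic retains.
2. At 45 minutes, remove the medium and rinse gently five times with cold PBS. Check that the monolayer is still attached, and save the last rinse.
3. Add 0.5 mL of 2% sodium deoxycholate, 10 mM Tris-HCl and 2 mM EDTA, pH 8.0, directly to each well, and transfer the contents to a tube.
4. Vortex for ten seconds, allow an hour at room temperature, and vortex for ten seconds again.
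5. Plate serial dilutions on the host bacterium, along with the last rinse and the cell-free samples.
6. Calculate PFU per well as plaques × dilution factor × lysate volume ÷ volume plated, using the same units for both volumes. Divide by input PFU to obtain the retained fraction.

The last rinse and the cell-free wells should contain little phage compared with the lysate. Wash further if the rinse is high, and address sticking to plastic if the blanks are high. Also hold a known amount of phage in lysis buffer for an hour to make sure its titer is preserved.

Report the result as cell-associated infectious phage, since any particles inactivated by the cells will not form plaques.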